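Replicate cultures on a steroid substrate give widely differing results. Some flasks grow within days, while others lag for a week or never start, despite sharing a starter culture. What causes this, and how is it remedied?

Uneven delivery of the poorly soluble steroid is the likeliest cause, often made worse by a marginal inoculum.

1. Clumps, crystals and films offer very different surface areas. Sonicate the steroid into a fine suspension and dispense it while stirring, or use about 0.05% to 0.5% tyloxapol or 0.5% to 1.5% methyl-β-cyclodextrin, with a carrier-only control. Which carrier works depends on the strain and the steroid, so if one doesn't help, try the other.
2. Small or clumpy inocula give flasks different numbers of viable cells. Use a well-dispersed, exponentially growing starter, preferably adapted to the steroid, and start at an OD600 of about 0.05.
3. Residual solvent can inhibit some flasks. Evaporate it completely before adding medium, or keep its concentration low and identical.
4. Detergent residue or unequal aeration can delay growth. Use matching, thoroughly rinsed flasks filled to a fifth of their volume.

To separate these, inoculate four flasks each with your current preparation, dispersed steroid and a soluble growth substrate. Scatter on the soluble substrate implicates the inoculum or glassware, while improvement with dispersion implicates delivery. Follow protein or steroid loss, because particles distort OD.

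If the scatter persists, streak a late-growing culture to check purity, passage it without steroid and retest it. Prompt growth then suggests that you selected a mutant, so compare it with your frozen stock before using it further.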